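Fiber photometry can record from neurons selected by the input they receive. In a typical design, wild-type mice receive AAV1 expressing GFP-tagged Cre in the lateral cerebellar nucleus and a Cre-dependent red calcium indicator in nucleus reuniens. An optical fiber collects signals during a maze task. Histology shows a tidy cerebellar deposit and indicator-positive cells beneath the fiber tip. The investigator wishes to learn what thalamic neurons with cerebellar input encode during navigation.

Two correctly placed injections do not identify the source of Cre. The superior cerebellar peduncle passes through the parabrachial nucleus, which projects to reuniens. Virus can apparently travel along this tract while the deposit still looks tidy. Infected parabrachial neurons may then deliver enough Cre to activate the indicator, and they may do so in every animal. The following steps address that possibility.

1. Keep the cerebellar injection small and dorsal, accepting that some true recipients will be missed.

2. Above all, section rostrally along the peduncle in every recorded mouse. Examine the full ipsilateral parabrachial nucleus, including its external lateral division, and the nearby cerebellar, vestibular and cochlear nuclei.

3. Using one exposure, compare nuclear GFP in parabrachial cells, the deposit and ventrolateral thalamus. Transsynaptic labeling is weak, so cells rivaling the deposit were probably infected directly.

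4. Repeat the injection in reporter mice, because a locally delivered indicator hides labeling elsewhere. Established contralateral targets should dominate, including the red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus. Reuniens somata, dense ipsilateral central and basomedial amygdala fibers, and perhaps suprachiasmatic somata warn of parabrachial involvement. Scattered cortical or striatal cells may instead reflect a second synaptic crossing, and area postrema cells may reflect circulating virus.

5. Remove animals with substantial parabrachial infection or strong labeling of its outputs. Document lesser infection, and test whether the number of indicator-positive cells varies with it.

6. Consult conventional tracing and confirm the connection separately, for instance by placing a retrograde tracer in reuniens and looking for lateral nucleus somata. Until then, describe the input to the recorded cells as unresolved.

Support for this leakage is sparse and qualitative, and neither a safe volume nor a rejection threshold is established. Each laboratory must inspect its own tissue. Finding leakage leaves a cerebellar projection possible, but prevents those recordings from being assigned to it.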